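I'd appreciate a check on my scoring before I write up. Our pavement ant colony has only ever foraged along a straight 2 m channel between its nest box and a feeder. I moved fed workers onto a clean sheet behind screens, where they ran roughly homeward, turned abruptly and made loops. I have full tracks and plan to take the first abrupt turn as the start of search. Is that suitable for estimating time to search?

Yes, that criterion suits your experiment. It becomes unreliable when the outbound route contains a bend. A displaced ant may then turn onto the next leg's bearing with no trail or familiar scenery to prompt it, sometimes less than halfway to the corner. In that setting, you would test the headings after the turn before labelling anything as search, and judge retracing by direction instead of run length.

Your workers have only travelled a straight channel, so they have no second leg to switch to. Go ahead as planned.

1. Fix one definition of a turn for all tracks, such as a change greater than 60° that persists for at least 20 cm.
2. Record the time from release to the first qualifying turn.
3. Treat ants that leave the sheet or reach the end of filming without turning as censored, since dropping them would favour short times.
4. Report the median time with a confidence interval, using a Kaplan–Meier estimate if any times are censored.

Include the channel's shape and your turn definition in the write-up.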